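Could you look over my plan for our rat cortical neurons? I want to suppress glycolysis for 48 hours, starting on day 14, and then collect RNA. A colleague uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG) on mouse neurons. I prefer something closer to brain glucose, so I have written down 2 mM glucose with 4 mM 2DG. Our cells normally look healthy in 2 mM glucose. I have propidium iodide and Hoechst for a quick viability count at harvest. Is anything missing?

Test survival before committing cells to RNA. Your mixture preserves the 1:2 ratio, but in mouse hippocampal cultures, lowering both sugars tends to increase death despite the smaller inhibitor dose. Glucose that suffices alone may be inadequate once 2DG competes with it, so you could end up profiling dying neurons. The evidence is limited, and rat cortex needs its own titration.

1. Expose sister wells to 10, 5 and 2 mM glucose alone for 48 hours.
2. Alongside them, run glucose/2DG at 10/20, 5/10 and 2/4 mM. Give each mixture a control with identical glucose and mannitol replacing 2DG.
3. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each mixture with its control across independent preparations.
4. Choose a mixture without excess death and follow it beyond harvest time, say to 72 hours. If cells die, raise glucose instead of diluting both sugars.
5. Confirm that this exact mixture inhibits glycolysis, for example by a lower NADH/NAD+ ratio at about two hours.

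I would treat 10/20 mM as your leading candidate.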